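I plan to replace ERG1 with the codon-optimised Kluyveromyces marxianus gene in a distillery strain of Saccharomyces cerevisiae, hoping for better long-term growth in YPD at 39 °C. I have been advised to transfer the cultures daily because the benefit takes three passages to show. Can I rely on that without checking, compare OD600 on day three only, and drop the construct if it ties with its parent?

No. Daily transfer is the right place to start, but day three is not a safe cutoff for your strain.

That timing belongs to CEN.PK-derived yeast in YPD at 40 °C. There, the replacement gives no detectable gain in 24-hour density for two passages, then leads from the third through the seventh. You are changing both background and temperature, and it is unsettled whether you will get a delay or how long one would last. A tie on day three could therefore cost you a useful construct.

Grow five colonies of each strain separately at 30 °C, and seed 20 mL YPD flasks at OD600 0.1. Shake them at 200 rpm and 39 °C, confirming that the parent grows there, but less well than at 30 °C. Every 24 hours, measure each flask and restart it at 0.1 in fresh medium.

Your check is a two-sided Welch's t-test at every passage, using readings you need for the dilutions anyway. Book about seven passages, and keep the construct if it holds a lead once densities have settled.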